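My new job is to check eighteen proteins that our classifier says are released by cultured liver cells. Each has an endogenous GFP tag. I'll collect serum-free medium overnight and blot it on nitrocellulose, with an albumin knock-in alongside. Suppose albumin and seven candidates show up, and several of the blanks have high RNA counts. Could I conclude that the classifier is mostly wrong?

I'd be treating silence as a negative answer. That works only for a method that rarely stays silent about something real, and success with the easiest target doesn't establish that.

Albumin is about as easy as targets get. Similar blots of fly hemolymph can overlook half or more of the true proteins, probably because of disturbed folding, tag removal or background. If medium behaves likewise, which I'd have to check, seven of eighteen could come from a flawless classifier. The RNA counts don't settle it, since the sparse fly evidence shows no link between expression and detection.

Before concluding anything, I need at least five known secreted proteins tagged the same way, ranging in size, abundance and processing as the candidates do. I'll score them identically against untagged and intracellular GFP cells, counting every failure. If nearly all appear, I can start doubting the classifier. If about 40% appear, it may be fine, and my eleven blanks remain unresolved.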